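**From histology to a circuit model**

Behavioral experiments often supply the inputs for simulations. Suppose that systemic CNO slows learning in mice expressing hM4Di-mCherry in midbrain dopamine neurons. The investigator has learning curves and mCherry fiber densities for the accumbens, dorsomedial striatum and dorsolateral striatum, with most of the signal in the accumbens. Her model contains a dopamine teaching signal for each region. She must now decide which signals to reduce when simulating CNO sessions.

Most people would begin by reducing each signal in proportion to its staining. This builds in a specificity that the experiment has not shown. The fusion marks receptor accumulation, and axons with undetectable amounts can still lose output when their cell bodies are inhibited. The model could therefore blame the accumbens simply because it was allowed no alternative.

Choose the candidate regions from an unfused reporter instead. Use mCherry-only animals matched for serotype, promoter, titer, volume, coordinates and expression time. Verify similar cell-body populations, including any in the substantia nigra, then stain and image matched sections identically. Allow a possible reduction wherever either construct labels axons.

These maps identify outputs that could be inhibited. To set the size of a reduction, or fix it at zero, measure regional dopamine release with and without CNO. Do not rescale the fusion signal, since evidence for its shortfall is only qualitative. If no further data are available, fit both accumbens-only and striatum-wide versions, and state that the histology cannot choose between them.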